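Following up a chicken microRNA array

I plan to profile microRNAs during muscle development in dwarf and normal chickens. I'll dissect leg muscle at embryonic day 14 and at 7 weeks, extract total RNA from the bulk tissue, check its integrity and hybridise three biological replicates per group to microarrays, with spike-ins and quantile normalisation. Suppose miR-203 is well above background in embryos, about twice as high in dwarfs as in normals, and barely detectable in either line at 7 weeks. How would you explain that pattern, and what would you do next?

The best working explanation is that miR-203 is developmentally regulated, expressed while embryonic muscle is forming and largely switched off as it matures. Its higher level in dwarfs makes it a candidate restraint on muscle growth, although it could also be a consequence of their altered development. I would confirm the pattern, locate the expressing cells and then test function.

At day 14, myoblasts are proliferating and fusing, whereas by seven weeks muscle grows mainly by enlarging existing fibres. A microRNA that regulates proliferation or differentiation would plausibly be confined to the earlier period.

Because miR-203 is abundant in epidermis, I would consider whether skin came along with the embryonic muscle. To explain the line difference, the dwarf samples would need to carry consistently about twice as much. Skin peels readily from the leg at this age, and both lines undergo the same dissection, so that is the less likely explanation if the replicates agree. It is also easily checked during validation.

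Run RT-qPCR on independent birds across several embryonic and post-hatch ages, including an epidermal keratin in the panel, and use in situ hybridisation with a muscle marker to locate the signal. Then introduce a mimic or inhibitor into primary embryonic myoblasts and measure EdU incorporation, myosin expression and fusion. If miR-203 restrains muscle formation, the mimic should reduce proliferation or differentiation and the inhibitor should increase it.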